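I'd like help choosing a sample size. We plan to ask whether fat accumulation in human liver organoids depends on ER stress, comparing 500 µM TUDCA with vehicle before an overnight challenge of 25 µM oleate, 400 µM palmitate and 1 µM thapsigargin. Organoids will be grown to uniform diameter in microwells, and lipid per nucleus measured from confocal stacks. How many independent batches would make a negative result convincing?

Variation in organoid size is what most people would fear, but your microwells take care of that. The calculation depends more on an unstated assumption, that a real dependence would yield a visible difference under such forceful conditions. When one ingredient can produce most of an outcome alone, interfering with another may barely move it. Replication then gives you an ever more precise estimate of an uninformative difference.

Your palmitate could be that dominant ingredient, leaving thapsigargin responsible for little of the fat. It's also conceivable that the two together exhaust TUDCA's capacity. Many batches might agree on no effect, and persuade you to abandon a pathway that operates at lower loads.

In iPSC-derived hepatocytes, 200 µM palmitate is already enough to obscure all of the rescue TUDCA gives at 0–50 µM. I can only suspect the same of organoids, so spend your first batch finding out. Try 0, 50, 100, 200 and 400 µM palmitate with oleate held at 25 µM. At each, measure fatty acids alone (F), with thapsigargin (S), and with thapsigargin after TUDCA (R), and include fatty acids with TUDCA alone.

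Take the lowest load where S stands well above F, because the rescued fraction, (S − R)/(S − F), is unstable when they're close. Repeat that condition to estimate variation between batches, then calculate how many you need to detect the smallest rescued fraction you'd care about.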